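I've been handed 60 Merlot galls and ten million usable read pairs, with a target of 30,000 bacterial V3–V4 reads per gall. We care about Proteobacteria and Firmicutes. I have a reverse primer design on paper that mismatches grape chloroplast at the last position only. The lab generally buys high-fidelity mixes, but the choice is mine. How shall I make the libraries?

The familiar objection is that such primers lose Cyanobacteria, but those aren't among our targets. More important is that the design assumes the primer stays as I ordered it. Enzymes that correct their own mispaired bases also correct a primer's, erasing any discrimination that depended on them.

If I buy our habitual mix, it may remove the one base holding chloroplast back. Instead of nearly none, I could get 80–90% chloroplast reads and miss my depth badly. Not every lab sees this, and one exception in galls remains unexplained, so I need to test my own combination.

I'll use Q5 with a phosphorothioate bond joining the primer's last two bases; non-proofreading Taq would also serve. A few galls go first, with standard and modified primers. Once those confirm suppression, I can provisionally expect 30–90% bacterial reads, the remainder mostly mitochondrial. Taking 30% and a pooling margin of 1.5 gives room for about 66 samples, enough for my 60.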